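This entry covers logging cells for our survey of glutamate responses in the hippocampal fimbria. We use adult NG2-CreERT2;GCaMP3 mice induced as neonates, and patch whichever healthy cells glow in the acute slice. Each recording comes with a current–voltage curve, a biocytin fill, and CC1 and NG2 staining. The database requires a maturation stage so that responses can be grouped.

1. Enter linear, CC1+/NG2− cells as "differentiating, putatively premyelinating." This profile arises before myelination, and GCaMP3 fades with maturity, hiding myelinating cells even in adults.
2. Note "selected by live fluorescence," so that users recognize the skew.
3. Stain for myelin basic protein, and enter "myelinating" only when filled processes join positive sheaths in thin confocal sections, because projections can mislead.
4. Look for myelinating cells visible only after anti-GFP staining of fixed fimbria, because the fading rests on limited cortical observations.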